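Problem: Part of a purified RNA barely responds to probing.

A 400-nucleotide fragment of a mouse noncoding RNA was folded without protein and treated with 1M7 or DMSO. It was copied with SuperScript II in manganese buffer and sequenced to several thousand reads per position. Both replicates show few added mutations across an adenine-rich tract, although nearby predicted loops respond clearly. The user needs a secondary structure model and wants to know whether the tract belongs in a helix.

Assessment: Low adenine signal calls for special caution when NAI adducts are read as mutations by TGIRT-III, because that combination can underreport unpaired adenines. This experiment used 1M7 and SuperScript II with manganese, under which flexible adenines normally respond well. Treat the quiet tract as evidence of constrained nucleotides and follow the standard workflow.

1. Confirm coverage across the tract. Keep positions with at least 1,000 reads in both treated and control libraries, and mask primer-binding sites and positions with high background. Enter masked positions as missing, since a zero would favor pairing.

2. Subtract the DMSO mutation rate from the 1M7 rate at each position. If a denatured control was prepared, divide the difference by its rate. Check that the replicate profiles agree along the whole fragment.

3. Normalize all nucleotides on a single scale. One common rule excludes the highest 2% of values when setting the scale, then divides every value by the mean of the next 8%. Adenine needs no extra calibration here.

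4. Fold the RNA with the normalized reactivities as soft constraints, keeping the data for all four bases. Dropping the adenines would discard much of the useful information about this tract.

5. Inspect the pairing probabilities and the proposed partner strand. A convincing helix has low reactivity along both sides, with higher values in the adjoining loops or linkers. Judge the entire run of nucleotides, because individual positions can be noisy.

6. Model each replicate separately and confirm that the same helix appears in both.

Resolution: If the tract has a probable, similarly unreactive partner, report it as paired in the model. If no partner emerges, consider tertiary contacts or stable stacking, since the reagent reports backbone flexibility. Where a major conclusion rests on the helix, test it with disruptive and compensatory substitutions.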